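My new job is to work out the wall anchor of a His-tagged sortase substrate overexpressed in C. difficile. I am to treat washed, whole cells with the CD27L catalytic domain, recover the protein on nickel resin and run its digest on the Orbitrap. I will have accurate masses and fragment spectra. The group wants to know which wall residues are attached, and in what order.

I need the right candidate list first. The amidase annotation would have me start every stem at L-Ala, but stems released this way lack it and begin at D-Glu. My predictions would be 71.037 Da too heavy per stem.

I will list both versions and end the protein's peptide at the sorting-motif threonine. I expect mainly +372.164 Da, and will look for minor coeluting forms at +301.127, +358.149 and +673.292 Da.

The main mass could fool me, because it also fits an untrimmed tripeptide exactly. I therefore need concordant fragments that my protein's residues cannot explain. Losing Glu (129.043 Da) while Ala stays, giving y ions at +243.122 Da, puts Glu first. An accompanying 89.05 Da loss supports a C-terminal Ala. The untrimmed stem should shed 71.037 or 200.080 Da instead.

For the attachment site, I will fragment the alanine-free +301.127 Da form and seek threonine-containing y ions bearing only meso-diaminopimelate (+172.085 Da).

I will write Glu first if both of its losses appear, L-Ala first only for the untrimmed pattern, and otherwise just the composition.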